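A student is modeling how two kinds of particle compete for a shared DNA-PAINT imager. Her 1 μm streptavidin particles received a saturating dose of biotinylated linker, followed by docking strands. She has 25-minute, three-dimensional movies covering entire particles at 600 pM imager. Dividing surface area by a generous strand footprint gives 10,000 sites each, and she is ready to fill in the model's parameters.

Packing describes what fits, whereas flashes arise from what imagers reach. With this assembly, that may be a few hundred sites, roughly a thousandfold under nominal capacity.

Each reachable site averages k_on × c × t flashes, here 0.9 assuming k_on = 10⁶ M⁻¹ s⁻¹. Summing over N sites gives E ≈ 0.9N. She should therefore link successive localizations into events and count E per particle. Simulating binding and release at many values of N gives a curve that converts each E to N, allowing for missed and repeated visits. Those values belong in her model, with the same on-rate.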